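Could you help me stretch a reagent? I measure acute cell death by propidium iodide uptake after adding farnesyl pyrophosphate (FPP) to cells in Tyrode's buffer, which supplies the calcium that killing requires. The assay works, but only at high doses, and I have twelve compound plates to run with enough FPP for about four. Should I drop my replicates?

Keep the replicates and try adding calcium last. FPP can precipitate in Tyrode's, probably leaving less for your cells, even when the stock itself is calcium-free.

Wash the cells twice in calcium-free PBS. Plate 100,000 per well in 80 µL of 0.9% NaCl with 2.5 µg/mL propidium iodide, preincubate with compounds for 20–30 minutes, and take a baseline. Mix in 20 µL of 5× FPP in saline. Give every well 10 minutes, then mix in CaCl₂ to 2 mM. Read every 30 seconds for an hour and divide by baseline.

You may need only a third to a sixth as much lipid. Titrate from 6 to 30 µg/mL in small steps and choose the lowest dependable dose. Confirm that neither FPP nor calcium kills alone, and that hits are not simply chelators.

The two buffers differ in more than calcium, so test both addition orders in saline to see whether order explains any saving. These doses will not describe potency in tissue, where calcium is always present.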